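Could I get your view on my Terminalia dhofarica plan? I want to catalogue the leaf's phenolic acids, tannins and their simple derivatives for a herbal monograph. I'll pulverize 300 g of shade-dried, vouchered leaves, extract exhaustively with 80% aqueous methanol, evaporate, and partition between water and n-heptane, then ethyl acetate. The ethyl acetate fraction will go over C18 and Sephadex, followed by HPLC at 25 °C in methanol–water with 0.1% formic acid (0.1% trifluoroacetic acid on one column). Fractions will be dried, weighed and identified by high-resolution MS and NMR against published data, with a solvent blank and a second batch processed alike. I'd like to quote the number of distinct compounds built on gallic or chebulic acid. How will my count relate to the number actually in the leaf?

The step I would look at hardest is the repeated contact with methanol. Chebulic acid has three carboxyl groups and a lactone, and tannins such as chebulagic and chebulinic acids carry a free carboxyl group and reactive ester links. These can give methyl esters by esterification or methanolysis, while any depside-linked gallotannins readily release methyl gallate. A short HPLC run at 25 °C should do little, but exhaustive extraction, long column runs and drying acidified fractions give much more opportunity, especially with trifluoroacetic acid.

It would take little conversion to alter your count. As a rough illustration, a tannin making up 1% of your leaves amounts to 3 g, so 1% conversion gives 30 mg, ample for NMR. One parent can yield several esters while itself surviving, and each would earn an entry. Your checks would miss this: the blank has no phenolics to react, the second batch repeats the chemistry, and matching published spectra establishes structure without establishing origin.

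There is also a loss in the other direction, since very polar acids and large tannins will partly stay in the water, and minor constituents will escape isolation. That limits your coverage, and you cannot assume it offsets the false entries.

I would expect your count to overstate the native compounds you have recovered, probably by several methyl esters, while remaining an incomplete inventory of the leaf. Before quoting it, extract some leaf quickly in cold aqueous acetone and run LC–MS in acetonitrile–water, using your isolates as standards. Methyl esters present there are credible natural constituents, as methyl gallate may be. Those absent should be listed as probable artefacts under their parents, and processing a small portion in deuterated methanol can confirm this through a 3 Da gain per introduced methyl group. Profile the aqueous layer too, and quote the corrected number as a minimum.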